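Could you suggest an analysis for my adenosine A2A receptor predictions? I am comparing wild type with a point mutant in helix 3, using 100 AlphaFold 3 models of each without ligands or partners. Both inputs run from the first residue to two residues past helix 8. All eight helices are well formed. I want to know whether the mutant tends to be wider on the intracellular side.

The natural first step is to compare helix distances directly, and here that is right. Widths can mislead when a disordered C-terminal tail is predicted inside the receptor's own effector cavity. Your inputs stop just past helix 8, so they contain no such tail and need no rerun.

Measure the Cα distances from 3.50 to 6.36 and from 5.58 to 8.47 in your existing models. Draw a two-dimensional histogram for each protein, marking experimental active and inactive structures. Any shift suggests a conformational difference to test in cells.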